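Deuterium atoms on the ring of nicotinic acid let researchers follow it into the coenzyme NAD+. In mice lacking the usual pathway, a dose can still raise NAD+, but the increase is unlabelled, probably because an enzyme swaps the ring along the way. Counting label demands both synthesis and ring retention. Any measurement with such an added condition can overlook a real response.

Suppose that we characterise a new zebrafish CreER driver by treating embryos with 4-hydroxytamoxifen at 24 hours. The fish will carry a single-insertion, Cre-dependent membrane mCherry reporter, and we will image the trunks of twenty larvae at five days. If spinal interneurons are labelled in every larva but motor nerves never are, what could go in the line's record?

The added condition here is that recombined cells make enough mCherry to see. Recombination matches synthesis, and fluorescence matches the retained ring. If this insertion works poorly in motor neurons, we would record a broad driver as interneuron-specific. For this fish that is only a suspicion, but in mice, TRE-tdTomato-sypGFP barely shows tagged main olfactory bulb mitral cells, making a mixed population look confined to the accessory bulb.

Unlike total NAD+, total neuron number cannot reveal the hidden response, so we need other reporters before attributing the gap to the driver.

1. Identify recombined cells with a broadly expressed, directly Cre-dependent nuclear reporter.
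2. Cross the mCherry line to a driver known to capture motor neurons. A suitable reporter should show their axons.
3. Repeat the tracing with a reporter at another locus, holding driver, dose and timing constant.
4. Until then, record: "Interneurons detected with this reporter; other populations may also be tagged."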